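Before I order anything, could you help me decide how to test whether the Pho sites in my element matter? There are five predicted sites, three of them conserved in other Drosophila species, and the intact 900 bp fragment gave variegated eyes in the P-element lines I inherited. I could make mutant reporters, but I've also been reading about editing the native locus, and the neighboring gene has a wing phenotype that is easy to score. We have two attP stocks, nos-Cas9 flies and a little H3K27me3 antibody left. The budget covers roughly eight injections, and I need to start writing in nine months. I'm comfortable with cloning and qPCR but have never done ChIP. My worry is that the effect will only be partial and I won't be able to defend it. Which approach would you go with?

I'd go with mutant reporters at one attP site. With position held constant, even a partial effect is defensible, whereas a native edit may show nothing because neighboring elements compensate.

1. Inject the intact 900 bp mini-white reporter and empty vector into both attP stocks first (four injections). PREs are sensitive to position, so the P-element variegation may not carry over. Judge each site against its own empty vector, since mini-white alone can far more than double in homozygotes and mask silencing. Clone or order the mutants while you wait, changing each Pho core without altering spacing.
2. At the better site, inject the five-site mutant and the conserved-three mutant (two injections). You should have homozygotes by about month five or six.
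3. Measure pigment in hets and homozygotes, using at least five independent pools matched for sex, age and temperature. For pairing-sensitive silencing, divide each line's het/homozygote ratio by the empty vector's and look for scores above 1. Report how far each mutant moves from intact toward empty vector, with confidence intervals.
4. Cross the reporters into a pho mutant background. If the intact one is derepressed and the mutant changes little, that ties the effect to Pho, though pho heterozygotes may show little.

Keep the other two injections for failures, or for confirming the mutants at the second site if it also silences. If neither site supports silencing by month three, spend them on CRISPR instead, deleting the native element with two guides and scoring wings. Precise site edits are only worthwhile if that deletion has a phenotype.

I'd skip ChIP for now. Learning it on scarce antibody is risky, and H3K27me3 wouldn't show Pho binding anyway.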